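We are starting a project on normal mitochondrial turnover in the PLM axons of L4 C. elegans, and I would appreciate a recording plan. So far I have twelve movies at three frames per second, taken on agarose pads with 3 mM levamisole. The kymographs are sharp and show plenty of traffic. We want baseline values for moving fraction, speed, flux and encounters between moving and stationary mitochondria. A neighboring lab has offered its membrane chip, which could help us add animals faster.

Collect your baseline in the chip without levamisole, and keep the twelve existing movies out of it. At your dose, expect about twice the moving fraction and roughly a quarter less anterograde speed. Movers also meet stationary mitochondria more often, which may inflate turnover estimates. Sharp kymographs will reveal none of this.

Set up the work as follows.

1. Assign synchronized L4 animals to the chip alone, drugged pads, or the chip with drug. Aim for about 15 per condition. Keep chip pressure constant, and give both treated groups equal dose and exposure time.

2. Decide on the axon segment and movie length beforehand. Score movement as a displacement of 0.6 μm or more across five frames. In each condition, make sure that resting mitochondria never jitter that far and that dim, small movers are just as easy to detect.

3. Obtain one moving fraction per worm by dividing movers by all mitochondria. For flux per hour per 100 μm, use 100 × movers / (recorded hours × observed micrometers). Break down speed and flux by direction, count encounters by a fixed rule, and present every measure individually.

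4. Run an analysis of variance on the fractions, followed by corrected pairwise tests. Use the variance in your first recordings to plan the flux sample, which will probably need more worms.

5. Look at where the chip-plus-drug group falls. If it tracks the pads, levamisole accounts for the gap. If it tracks the untreated chip, investigate the mounting.

Should later experiments require levamisole, treat every group identically and never pool them with your baseline.

The sizes I gave have a thin evidence base and the mechanism is unknown, which is why your own calibration matters. Repeat it if you change cargo, dose or drug, especially for azide. Describe the baseline as coming from restrained worms, since freely moving animals may differ.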